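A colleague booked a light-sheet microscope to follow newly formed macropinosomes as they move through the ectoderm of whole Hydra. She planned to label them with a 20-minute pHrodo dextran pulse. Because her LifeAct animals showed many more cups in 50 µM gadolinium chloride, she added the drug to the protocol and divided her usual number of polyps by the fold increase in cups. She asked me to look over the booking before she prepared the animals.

Scaling animal numbers by the cup increase assumes that extra cups become extra vesicles, and that is the flaw in this booking. Cups also accumulate when they stall or abort. In intact Hydra, this gadolinium dose enriches cups without detectably increasing filled macropinosomes after such a pulse. A different microscope does not change that, so a k-fold cut would leave her with about 1/k of the tracks she wants.

I advised her to divide her target by the number of trackable vesicles per untreated animal, counted in the same imaging volume, and to prepare that many treated polyps.

She should reduce the number only if a dextran pilot shows a gain. That means pulsing treated and control animals in parallel, washing and imaging promptly, with at least three independent preparations of about ten animals per condition and animals nested within preparations in the analysis. The evidence covers only one dose and pulse length, so a modest change remains possible. Counting vesicles in her first treated batch will show whether the booking is adequate.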